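Flow cytometry with a fluorescent antibody is meant to measure the protein LRRK2 cell by cell. It succeeds with human immune cells, yet normal mouse cells can be indistinguishable from those lacking the gene. Lower abundance is the probable reason, so another antibody may do no better.

Counting tumour cells in blood presents a related difficulty. Directly labelled antibodies against cytokeratin find cells rich in that protein but miss most that have little. Validation with a bright cell line conceals the loss. Both methods earn trust on strong responders and then report weak ones as negative.

**Worked case**

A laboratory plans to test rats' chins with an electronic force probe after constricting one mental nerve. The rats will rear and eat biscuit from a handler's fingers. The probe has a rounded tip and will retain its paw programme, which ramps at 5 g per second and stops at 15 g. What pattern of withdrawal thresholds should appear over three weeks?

One setting has been carried over from a target on which it was sufficient. Wherever a new target falls outside a method's working range, graded differences collapse into a single null reading. Here the paw corresponds to the bright cell and the chin to the dim one. Many trials will probably end without withdrawal, giving flat curves that suggest no effect. The stains lack detectable signal, whereas this test would lack stimulus, so a better sensor would not help.

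With filaments, rats trained to eat continuously while rearing show chin thresholds averaging 16–32 g, and the series must reach 40 g. A different tip and ramp may shift those values. Pilot an approved cutoff of 40 g, and check that three baselines fall below it. Then plot each side against its baseline and shams, because the uninjured threshold can double after constriction and make a stable injured side seem hypersensitive.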